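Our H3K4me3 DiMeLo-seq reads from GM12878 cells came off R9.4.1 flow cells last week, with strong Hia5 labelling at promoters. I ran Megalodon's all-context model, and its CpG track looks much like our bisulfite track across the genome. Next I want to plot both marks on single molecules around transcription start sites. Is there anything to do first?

Redo the CpGs with `nanopolish index` and `nanopolish call-methylation`. Dense 6mA sharply reduces that Megalodon model's CpG accuracy, and your reassuring track mostly reflects unlabelled DNA. Nanopolish's hidden Markov model copes with the label.

Plot a CpG as methylated if its log-likelihood ratio is ≥ 1.5, unmethylated if ≤ −1.5, and otherwise missing. Overlay separate nanoHiMe 6mA calls, made in windows near 50 bp, by read name and coordinate. Because the supporting evidence is sparse, repeat your bisulfite comparison inside and outside labelled promoters, checking mean signed difference alongside correlation.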